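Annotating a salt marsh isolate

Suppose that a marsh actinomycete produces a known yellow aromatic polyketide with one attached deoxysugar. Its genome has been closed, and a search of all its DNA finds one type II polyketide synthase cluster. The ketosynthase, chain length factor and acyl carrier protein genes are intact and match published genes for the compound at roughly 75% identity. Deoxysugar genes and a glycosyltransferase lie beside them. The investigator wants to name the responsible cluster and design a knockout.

Moderate identities arise as core genes inherited from a common ancestor drift apart while continuing to do much the same chemistry. The resulting scores describe lineage better than they describe the finished molecule. This matters when a genome offers several type II candidates, since the producer can then score below a rival on every core gene. In such a genome, a weaker match with a complete minimal synthase and the distinctive decoration genes would be the first hypothesis for the whole compound.

The marsh isolate has only one candidate, and its closed genome leaves no assembly gap in which another could hide. There is no ranking to go wrong, and the neighboring sugar genes agree with the obvious reading. The investigator should therefore assign the yellow compound provisionally to this cluster and proceed with the usual knockout.

Predictions from sequence have fared unevenly in different laboratories, so the ordinary check still applies. Delete the ketosynthase gene in frame, compare mutant and parent extracts by LC-MS, and confirm that an intact copy brings the compound back.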